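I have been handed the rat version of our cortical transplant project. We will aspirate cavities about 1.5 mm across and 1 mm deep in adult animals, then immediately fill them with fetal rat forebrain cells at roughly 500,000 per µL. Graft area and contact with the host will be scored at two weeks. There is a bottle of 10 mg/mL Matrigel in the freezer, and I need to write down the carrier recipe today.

My instinct is 50% for firmness, but in mouse cavities extra Matrigel can mean irregular grafts with gaps at the wall. I'll start with one part to four parts cold medium. That is only 2 mg/mL, yet it should set in place within 10-30 minutes. Support for this is thin and mixed, and rat cells may behave differently, so I'll pilot 1:3, 1:4 and 1:5. I'll score vessels separately, since 1:5 may give smaller but better-supplied grafts. If set grafts show gaps, I'll try diluting first.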